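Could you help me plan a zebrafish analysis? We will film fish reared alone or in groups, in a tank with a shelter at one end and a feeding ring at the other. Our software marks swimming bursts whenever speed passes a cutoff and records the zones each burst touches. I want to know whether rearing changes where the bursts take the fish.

Label each burst from onset to offset, then again with 0.5, 1 and 2 s added on each side. The burst alone shows only where swimming is fast. In rats learning platform avoidance, an extra second each side can hide large group differences in zone labels and reveal others, so test whether your fish data are similarly sensitive. Compare zone shares and rearing effects against the burst-only labels. If everything holds, report that stability without claiming destinations, since every window might miss a long trip's ends. If a conclusion changes, report it for every window.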